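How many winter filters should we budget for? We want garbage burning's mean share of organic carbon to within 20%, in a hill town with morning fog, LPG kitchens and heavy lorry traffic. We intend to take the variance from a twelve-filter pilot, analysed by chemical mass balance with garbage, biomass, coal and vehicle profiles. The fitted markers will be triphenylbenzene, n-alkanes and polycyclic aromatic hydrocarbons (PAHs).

Before counting filters, notice that every one will pass through the same fixed list of explanations. If a real influence is missing, its effect is repeatedly booked to something else, and averaging won't remove that. Brain imagers face this when they model an option's value but omit the chooser's confidence. The two overlap, so value's effect can be overstated in participant after participant.

For you, the kitchens are the overlooked influence. More filters could give you a narrow interval around a garbage share that is too high by more than your whole tolerance.

Triphenylbenzene won't tie that share down while other markers are being fitted. Excluding gas, at only 1–2% of organic carbon, can lift garbage by some 30–70% and lower the unapportioned fraction while the fit looks much the same. Its PAH-rich emissions are probably responsible. Analyse the pilot with gas included, substituting natural gas if you lack an LPG profile, and calculate your sample size from that run's variance. Then refit those twelve filters without gas, and report the shift separately from sampling error.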